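Someone preparing sequencing libraries would reasonably trust an enzyme that cuts hairpin adapters well in ligation buffer. Added to an actual finished ligation, however, it cuts little product, probably because an unknown leftover inhibits it. The tidy control misses the problem.

A dye assay for positively charged surfactants can mislead in the same way. It responds to a pure standard, but reads low in pooled seawater extracts, where negatively charged surfactants mask the target. Both methods must be tested in the real mixture.

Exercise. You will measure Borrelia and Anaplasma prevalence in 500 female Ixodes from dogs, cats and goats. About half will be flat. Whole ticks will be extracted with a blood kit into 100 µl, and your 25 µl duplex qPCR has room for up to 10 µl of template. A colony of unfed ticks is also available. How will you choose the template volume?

Solution. The choice sets how much accompanying material enters the reaction, and such material can suppress a signal that clean tests recover. Survey extracts correspond to the finished ligation, and colony ticks to the reassuring control. Optimising on the colony could favour 10 µl and undercount infections.

Ticks that have attached to hosts can inhibit qPCR, flat or fed, even after purification. Affected extracts lose a target altogether, so average Cq is a poor guide. Because the evidence across laboratories is inconsistent, verify this with your own reagents.

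Start from 2 µl in duplicate. Gather 40–50 negative extracts representing all three hosts and every feeding stage. With both targets spiked into the mix, compare 2, 5 and 10 µl against a spike-only control. Count failures target by target, and accept only a volume that has none.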